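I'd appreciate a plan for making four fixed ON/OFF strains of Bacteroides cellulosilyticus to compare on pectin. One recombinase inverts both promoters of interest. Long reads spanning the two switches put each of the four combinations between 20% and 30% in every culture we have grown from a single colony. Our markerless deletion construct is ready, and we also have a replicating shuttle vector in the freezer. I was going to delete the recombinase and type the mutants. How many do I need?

Go ahead with direct deletion, and aim for about 24 independently derived mutants. That approach struggles when orientations are strongly skewed, because deletants then inherit mostly one combination. Such cases justify restoring the recombinase on a plasmid and curing it. Your combinations are all at 20% or more, even after growth from single colonies, so those extra steps would gain you little.

1. Introduce the deletion construct in several separate matings and verify integrants from each.
2. Grow separate cultures from those integrants, counterselect, and identify markerless deletants by PCR. Take as few as practical from each culture, ideally one, because descendants of the same excision event are likely to match.
3. Type both promoters in each deletant. For a 95% chance of recovering a given combination, n = ln(0.05)/ln(1 − p), which is 14 at p = 0.20. With 24 independent clones, your chance of getting all four is above 98%.
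4. Restreak and freeze several independent isolates of each combination. Collect another batch if one is short of replicates.
5. Confirm that the intact recombinase gene and deletion vector are absent. Passage the isolates and repeat the orientation PCR. Each promoter should retain one orientation, and reappearance of the other in a pure isolate would suggest a second recombinase.
6. Sequence both switches. The number of inverted repeats can differ between isolates and may alter transcription even when orientations match.
7. Measure RNA from both loci in all four combinations, since the state of one promoter can influence output from the other locus.
8. Look for settling in the pectin medium before comparing growth by optical density. An aggregating strain can appear to grow poorly.

You can then run the pectin comparison with the independent isolates as biological replicates. The shuttle vector can stay in the freezer.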